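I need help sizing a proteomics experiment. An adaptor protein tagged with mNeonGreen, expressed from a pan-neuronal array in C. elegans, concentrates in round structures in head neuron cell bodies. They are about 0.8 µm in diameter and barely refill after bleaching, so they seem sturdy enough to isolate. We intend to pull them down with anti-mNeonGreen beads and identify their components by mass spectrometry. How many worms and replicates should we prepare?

What stands out is that your structures are submicron, nearly immobile and labelled with overexpressed mNeonGreen. The free fluorophore produces just such objects in worm neuronal cell bodies, although it behaves as a monomer in vitro. You could obtain a reproducible list of proteins that merely stick to clumped tag, and more replicates would not reveal the mistake.

Postpone the large cultures. Make a line expressing mNeonGreen without the adaptor, keeping promoter and expression alike, and score the size and frequency of foci in the same neurons of age-matched animals. In parallel, fuse the adaptor to mEYFP carrying A206K, a tag that does not form these foci even in excess. Compare the two fusions at similar levels, ideally at the endogenous locus. Reducing copy number or relocating mNeonGreen is insufficient, since weaker foci occur even at single copy.

The supporting observations are few and concern unfused tags, so your structures may be genuine. If they remain with mEYFP, are lacking in its tag-only counterpart and are confirmed by an adaptor antibody, run a pilot pull-down from that strain with anti-GFP beads. Use its yield and variability to set the scale.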